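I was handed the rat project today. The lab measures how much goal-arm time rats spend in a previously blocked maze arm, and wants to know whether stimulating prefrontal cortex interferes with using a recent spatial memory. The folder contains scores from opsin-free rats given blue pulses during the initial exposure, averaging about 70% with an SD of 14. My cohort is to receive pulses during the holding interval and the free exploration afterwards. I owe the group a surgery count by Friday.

My first instinct was to reuse 70%, since controls have no opsin. But they still have eyes, and my flashes will overlap the behaviour I score. In mice, delay-plus-test light can flatten control preference to chance although sample light spares it. That evidence is slim, distraction is unproven, and rats may differ, so I need to check.

For now I will pencil in 50–55%. Group size is about 16 × SD²/D² for 80% power at two-sided 5%, with D equal to the fraction abolished times the control margin over 50. Even with total abolition, moving from 70% to 55% takes me from eight rats per group to about 125. At 50% I have nothing to abolish.

On Friday I will therefore request a pilot with three tethered, opsin-free groups: unlit, lit during exposure, and lit on my schedule. I will cover the implants and habituate the rats to flashes elsewhere, without assuming that works. If my schedule leaves clear preference, its mean and SD will set the surgery count. If not, I will propose rewarded alternation, accepting that it asks a somewhat different question.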